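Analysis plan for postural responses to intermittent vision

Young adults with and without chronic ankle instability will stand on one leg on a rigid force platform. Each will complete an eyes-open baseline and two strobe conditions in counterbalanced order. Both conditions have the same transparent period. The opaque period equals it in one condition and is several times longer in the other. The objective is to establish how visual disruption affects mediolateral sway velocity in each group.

Because only the opaque period lengthens, the condition that blocks more vision also flickers more slowly and cannot be presumed harder. We will therefore model conditions as unordered categories, reporting occlusion (opaque time / cycle time) and frequency (1 / cycle time in seconds). The group-by-condition interaction will be tested two-sided before any pooling. We expect controls to show similar increases over baseline in both conditions. Participants with instability may sway more under faster flicker, although evidence for this is thin, so we will estimate the contrast within each group.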